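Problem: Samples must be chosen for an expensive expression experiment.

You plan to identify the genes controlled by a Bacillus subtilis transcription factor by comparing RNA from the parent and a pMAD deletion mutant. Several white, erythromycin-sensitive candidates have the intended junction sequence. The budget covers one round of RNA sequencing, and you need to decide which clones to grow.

Junction and marker data describe only the native locus and the vector. They cannot reveal a copy of the target acquired elsewhere during construction, which can happen even with a single-copy parent. If expressed, that copy could keep regulating its targets and hide them from your comparison.

Action: Before growing cultures for RNA, test genomic DNA with a primer pair contained wholly in the deleted region. Avoid retained coding ends and sequence conserved in related regulators. Run parental and no-template controls, and amplify an unrelated locus from every candidate.

Interpretation: If the internal product is missing and all controls work, use the clone once backbone PCR also confirms plasmid loss. If any control fails, repeat the test. If the product appears, the cause may be a displaced copy, mixed cells or contamination. Restreak, test new DNA and reject the clone if the band persists.

Limits: Displaced copies are thinly documented, and their frequency is unknown. The PCR rules out only the segment it covers. Sufficiently deep genomic sequencing with no reads from the deleted region can replace it.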